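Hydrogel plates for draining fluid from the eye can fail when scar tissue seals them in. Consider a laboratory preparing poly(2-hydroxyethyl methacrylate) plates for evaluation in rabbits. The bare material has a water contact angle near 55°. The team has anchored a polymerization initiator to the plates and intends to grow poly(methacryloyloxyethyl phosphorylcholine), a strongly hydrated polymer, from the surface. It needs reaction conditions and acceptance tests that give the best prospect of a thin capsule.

The decisive choice is chain length. It seems natural to grow polymer until the plate wets perfectly, but a brush micrometres deep can roughen a gel and produce a capsule several times thicker than no coating would. A brush of a few nanometres stays smooth and can prevent encapsulation with hardly any change in wetting.

Length is controlled by dissolving a sacrificial initiator, which shares the monomer among many chains. The degree of polymerization is approximately conversion × [monomer]/[free initiator], and the target is ten.

First, place the plates in an aqueous solution of monomer (500 mM), 2-hydroxyethyl 2-bromoisobutyrate (50 mM), NaBr (10 mM) and a 1:4 mixture of CuBr₂ and tris(2-pyridylmethyl)amine. Try catalyst levels below the unusually high nominal value of 50 mM. Bubble argon through for at least 30 minutes, expose to 365 nm light for 20 hours, wash well and assay the remaining copper.

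Second, establish what has formed. Vinyl signal lost by NMR, relative to an internal standard, gives conversion and hence length. Surface phosphorus demonstrates attachment. Electron microscopy should reveal no separate layer in cross-section, and a droplet that spreads completely suggests excessive growth.

Third, examine treated and untreated plates under identical optical profilometry settings. The goal is roughly 1.5 µm RMS without exceeding the untreated value. A batch several times rougher should be remade with additional free initiator.

Finally, measure how often capsules form, their thickness and their collagen per area against bare implants. Protein adsorption and contact angles cannot replace this step.

This guidance rests on a single mouse strain, implant site and duration, so the rabbit eye needs its own verification. Roughness is the likely explanation rather than a proven one, and intermediate brushes or smooth, thick crosslinked coatings may also work.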